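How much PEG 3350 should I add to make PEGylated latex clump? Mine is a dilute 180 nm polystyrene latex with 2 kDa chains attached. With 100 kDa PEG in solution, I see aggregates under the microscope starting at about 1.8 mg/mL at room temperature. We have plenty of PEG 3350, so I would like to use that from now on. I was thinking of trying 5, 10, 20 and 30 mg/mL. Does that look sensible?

Multiply your 100 kDa threshold by 40–50, which puts the first estimate at about 70–90 mg/mL. Your proposed tubes would probably all remain dispersed, since short PEG flocculates grafted latex much less effectively than coil-size or overlap arguments suggest. Don't add another molecular-weight correction. Dissolve the polymer at 300 mg/mL, set up a blank plus final doses of 40, 60, 80, 100, 125 and 150 mg/mL, and look for fast settling. Evidence for the multiplier is sparse, so let those tubes locate your real threshold, and go higher if necessary.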